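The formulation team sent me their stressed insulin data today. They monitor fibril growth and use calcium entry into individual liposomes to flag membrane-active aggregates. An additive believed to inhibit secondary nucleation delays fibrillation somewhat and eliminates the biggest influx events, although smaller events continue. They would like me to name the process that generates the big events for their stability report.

I can't name it yet, even tentatively. Total loss with only some delay makes me suspect neutralisation, which could hide a primary product while secondary products linger. That is known for Aβ42, but insulin needs checking, so I'll spike already aggregated samples with the additive.

To assign origin, I'll request separate time courses for both event sizes, a run with about 2% seeds, and a chemically unrelated secondary-nucleation inhibitor. If big events precede fibril growth, become rare with seeding and survive that inhibitor, I'll report mainly primary nucleation. I'll report secondary nucleation only if all three point the other way.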